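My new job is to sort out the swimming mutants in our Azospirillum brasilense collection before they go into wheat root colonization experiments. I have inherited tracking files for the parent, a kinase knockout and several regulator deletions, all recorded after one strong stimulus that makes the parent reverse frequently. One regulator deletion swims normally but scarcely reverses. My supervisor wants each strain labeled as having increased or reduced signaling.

I can't label that strain yet, because rare reversals could mean either. In Myxococcus, losing a brake raises reversals under weak stimulation but nearly stops them under strong stimulation, probably through over-signaling. I don't know whether that applies here.

I will run each strain from no stimulus through the parent's plateau, watching for a curve that begins above the parent's and ends below it. Then I will dampen the quiet mutant's pathway, ideally by removing a dispensable amplifier. If reversals come back under strong stimulation, I have evidence for too much signal. Weakening an already weak pathway shouldn't help.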